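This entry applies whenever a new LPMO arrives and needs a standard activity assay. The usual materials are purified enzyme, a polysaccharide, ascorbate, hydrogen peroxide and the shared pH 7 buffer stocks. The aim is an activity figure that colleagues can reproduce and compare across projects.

Most people would take one endpoint in phosphate, which confounds speed with survival. Instead:

1. Run MOPS alongside at matching pH and temperature, because phosphate affects some LPMOs and sparse evidence prevents predicting which.
2. Measure reduction by anaerobic stopped-flow, since phosphate can slow it about tenfold.
3. Measure initial cleavage rates at your working concentrations, because slower reduction matters only once re-reduction becomes limiting.
4. Follow reactions until they stop, since phosphate can hasten inactivation. Confirm it by seeing whether fresh enzyme consumes leftover peroxide.
5. Log all three results per buffer, because none predicts the others.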